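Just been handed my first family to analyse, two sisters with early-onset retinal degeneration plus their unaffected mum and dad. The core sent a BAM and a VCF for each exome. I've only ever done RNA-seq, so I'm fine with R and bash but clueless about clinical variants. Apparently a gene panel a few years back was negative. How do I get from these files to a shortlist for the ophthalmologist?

You'll annotate the variants, keep the rare ones that fit recessive inheritance, and review known retinal genes first. Before starting, ask for the clinical details, any consanguinity and the old panel report.

- Check the data. Confirm the genome build, use somalier for sex and relatedness, and run mosdepth, hoping for about 95% of targets at 20x.
- Make one family VCF. Run GATK HaplotypeCaller in GVCF mode and genotype jointly, or ask the core to. Merging individual VCFs confuses missing coverage with reference calls.
- Normalise with bcftools norm, then annotate with VEP, adding gnomAD, ClinVar, REVEL and SpliceAI. Export to R.
- Start with depth of at least 10 and genotype quality of at least 20 in the sisters, and population frequency below 1%. Keep protein-altering and predicted splice variants. Exempt known pathogenic alleles from the frequency filter, since some ABCA4 alleles are fairly common.
- Find all genes where both sisters share a homozygous variant or at least two heterozygous variants. Use the parents afterwards to rank the pairs, putting those with one variant from each parent first. Keep shared variants called in neither parent, because callers can miss a carrier, especially beside a repeat. Review the PanelApp retinal disorders list first, then widen. Exomiser, given phenotype terms, provides a good second opinion.
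- Inspect every survivor in IGV in all four people. A parent called homozygous reference whose reads resemble the sisters' is probably a carrier, while the same signal in unrelated samples suggests an artefact. Check by Sanger sequencing.

If nothing fits, call copy number changes with ExomeDepth, using unrelated exomes from the same batch as references. A single convincing hit in a recessive retinal gene is a valuable lead, because its partner may be a deletion or deep intronic variant. Check coverage of CEP290 c.2991+1655A>G in particular, as it is a common cause of early disease that exomes can miss. Then consider dominant inheritance with reduced penetrance, as with PRPF31, or parental mosaicism. Genome sequencing is the next step after that.

Give the ophthalmologist a handful of candidates, each with its transcript, HGVS name, family genotypes, frequency, ClinVar status, provisional ACMG class and phenotype fit. Note any poorly covered genes, and flag that findings need confirmation in an accredited laboratory before the family is told.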